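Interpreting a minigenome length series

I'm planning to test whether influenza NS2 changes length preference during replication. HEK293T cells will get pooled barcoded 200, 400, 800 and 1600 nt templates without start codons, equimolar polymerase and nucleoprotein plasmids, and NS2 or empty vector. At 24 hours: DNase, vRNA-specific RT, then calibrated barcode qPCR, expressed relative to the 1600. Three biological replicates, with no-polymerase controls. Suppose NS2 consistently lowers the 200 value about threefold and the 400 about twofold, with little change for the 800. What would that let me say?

Let's start with the denominator, since NS2 could be changing the 1600 itself. If it raised the 1600 and 800 threefold, the 400 by half and the 200 not at all, we'd get exactly these ratios. That is quite possible, but it is still a change in length preference. A uniform effect on all four would cancel, so the reference only limits whether we can say that short templates fell or long ones rose.

Could we be measuring something other than replication? Plasmid DNA and unreplicated transcripts would need to supply much of the signal to move ratios threefold. With DNase and an active polymerase, that is unlikely, and our no-polymerase controls will show it. Fixed RT or barcode biases cancel between conditions, and removing start codons makes template-encoded proteins an unlikely explanation.

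So, with signal well above those controls, we can say that NS2 shifts vRNA accumulation towards longer templates in this competitive minigenome assay, reducing the relative representation of the 200 about threefold and the 400 about twofold. That supports a change in length preference. We'd need absolute copy numbers to say which templates gained or lost, and further experiments to identify the step NS2 affects.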